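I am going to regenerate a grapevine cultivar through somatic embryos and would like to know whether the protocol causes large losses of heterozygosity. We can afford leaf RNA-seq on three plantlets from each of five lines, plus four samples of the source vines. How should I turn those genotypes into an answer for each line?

Replicate plantlets from culture are not necessarily genetic copies. On one chromosome of one triploid banana line, they differ enough that keeping only shared variants erases the predominant loss. Whether your vines behave that way is open, so use an analysis that would show it.

Make fifteen comparisons, each of one plantlet against the source group. Restrict them to positions heterozygous in all four source samples, with at least 11 reads in total and six per called allele. Display newly homozygous positions along the chromosomes, and flag blocks covering adjacent genes even when sister plantlets lack them. Testing each source sample against the others will show your background.

For a flagged line, move to genomic DNA, since an unexpressed allele looks lost in RNA. As a starting design, not a proven optimum, genotype roots of about 50 plantlets, then three leaves, a stem and three roots from each of three plants to look for chimerism. Include matching source tissues.

Report each confirmed loss with its frequency and the organs that carry it.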